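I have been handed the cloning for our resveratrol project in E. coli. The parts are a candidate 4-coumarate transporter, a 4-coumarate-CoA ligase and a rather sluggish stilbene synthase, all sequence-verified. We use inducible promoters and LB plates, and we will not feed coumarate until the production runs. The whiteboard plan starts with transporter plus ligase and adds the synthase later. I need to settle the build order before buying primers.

I will assemble all three genes together, because the smaller plasmid may be harder to obtain. Promoters leak, and yeast extract may contain acids my ligase accepts. Cells with just transporter and ligase could trap their small CoA pool in a dead-end thioester, so correct clones might never grow. Stilbene synthase releases that CoA using the host's malonyl-CoA. Even my sluggish version may suffice, since it only has to match a trickle. I am extrapolating from benzoate, where the mechanism remains unproven. To check, I can compare recovery of the two-gene plasmid on LB and defined medium.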